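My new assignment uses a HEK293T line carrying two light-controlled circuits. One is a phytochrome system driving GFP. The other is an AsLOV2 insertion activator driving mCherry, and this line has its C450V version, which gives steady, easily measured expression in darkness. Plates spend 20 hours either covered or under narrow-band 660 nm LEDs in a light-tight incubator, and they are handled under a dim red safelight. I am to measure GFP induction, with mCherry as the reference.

C450V and an overnight exposure make me pause. Under hours of blue light, that mutant can still switch tenfold or more, possibly because its excited flavin becomes reduced. A reference that moved so far would distort every normalized value. For that kind of experiment I would try Q513L first and check it in light and darkness, since labs have had mixed results.

These plates receive only red light, however. The oxidized flavin in resting AsLOV2 absorbs blue and near-ultraviolet light, with essentially no absorption at 660 nm. The activator is effectively in darkness in both groups, so nothing drives residual switching. Any reduction in its dark activity applies equally to both, and the signal is ample.

I will keep the C450V line and normalize as usual. After subtracting plain-cell autofluorescence from each channel, I will divide GFP by mCherry for each well. Induction is the mean of that value in illuminated wells divided by its mean in covered wells. I will report it with the variation across independent replicates.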